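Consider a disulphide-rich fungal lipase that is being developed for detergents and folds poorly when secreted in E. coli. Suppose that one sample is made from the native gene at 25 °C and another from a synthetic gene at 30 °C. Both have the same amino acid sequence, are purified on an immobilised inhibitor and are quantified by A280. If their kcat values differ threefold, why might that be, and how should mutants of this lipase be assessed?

Identical sequence does not guarantee identical apparent kcat. Bovine enterokinase light chain secreted in E. coli can show severalfold differences between gene versions or expression temperatures, even after affinity purification. The reason is unsettled. Production may alter the share of functional protein, or poor fits may magnify ordinary batch variation. Whether conditions matter for this lipase must be checked by preparing it at least twice each way. Meanwhile, compare mutants with their parent in one coding background at one expression temperature, and accept important differences only after checking independent preparations, kcat/Km and, where feasible, active-site titration.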